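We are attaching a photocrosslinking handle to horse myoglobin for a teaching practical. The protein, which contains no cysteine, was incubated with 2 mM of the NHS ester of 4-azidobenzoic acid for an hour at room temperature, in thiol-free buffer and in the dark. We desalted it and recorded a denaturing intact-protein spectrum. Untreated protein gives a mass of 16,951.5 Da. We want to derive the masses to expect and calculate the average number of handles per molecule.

The telling detail is that this protein has no cysteine. Millimolar aryl azide can react with a reactive protein thiol within an hour, without copper or alkyne. Such a sample needs table entries for a sulfenamide, at the azide mass minus 28.01 Da, and for sulfur loss, at −32.06 Da. Here neither protein nor buffer supplies a thiol, so the ordinary acylation calculation applies.

1. Start from what the instrument sees. Denaturation releases the heme, so the reference mass is that of the apoprotein, 16,951.5 Da. A molecule of mass M carrying z protons appears at m/z = (M + 1.007z)/z. Deconvolution recovers M from that series of charge states.

2. Derive the mass of one handle. The ester reacts with a lysine or the amino terminus and releases N-hydroxysuccinimide. The net change equals adding 4-azidobenzoic acid and removing water, so Δm = 163.13 − 18.02 = 145.11 Da. The azide is carried along intact because the sample was kept dark.

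3. Allow for several sites. Each acylation adds the same mass, so a molecule with n handles has M(n) = 16,951.5 + 145.11n. The first three products fall at about 17,096.6, 17,241.7 and 17,386.8 Da. Molecules with the same number of handles at different positions share a peak.

4. Deconvolute over a range that covers the parent and the whole ladder. Assign n to each peak by subtracting the parent mass and dividing by 145.11.

5. Convert areas into fractions. If all species respond about equally, the fraction with n handles is f(n) = A(n)/ΣA, where A is the peak area and the sum includes unmodified protein.

6. Take the weighted mean, Σ[n × f(n)], as the number of handles per molecule. Report it as approximate, because acylation removes basic sites and can change the ionization response.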